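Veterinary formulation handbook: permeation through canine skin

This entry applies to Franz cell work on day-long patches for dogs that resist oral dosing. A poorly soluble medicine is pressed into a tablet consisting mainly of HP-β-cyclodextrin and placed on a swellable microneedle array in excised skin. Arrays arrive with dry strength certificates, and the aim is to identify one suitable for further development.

1. Make citric-acid-crosslinked PVA/PVP your first candidate. Carbonate-containing Gantrez/PEG can pass dry testing and still lose tips beneath these tablets.
2. Leave every candidate in canine skin with its intended tablet for the whole day, because the risk comes from the dissolving reservoir. The supporting evidence is narrow and concerns pig skin, so confirm the behaviour here.
3. Set up matching cells with glucose substituted for cyclodextrin. These reveal damage caused simply by wetting and removal.
4. Inspect the needles and the skin under magnification before swabbing. Specks that resemble medicine may be fragments, so check whether they sit opposite stumps.
5. Divide the number of tipless needles by the starting number and multiply by 100. Report each cell separately so that failures remain visible.
6. Replace a hydrogel that fails only with cyclodextrin, since the medicine still needs its solubiliser. If controls also fail, examine curing, swelling and technique.
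7. Compare permeation last, among intact arrays, because good delivery cannot excuse leaving polymer in an animal.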